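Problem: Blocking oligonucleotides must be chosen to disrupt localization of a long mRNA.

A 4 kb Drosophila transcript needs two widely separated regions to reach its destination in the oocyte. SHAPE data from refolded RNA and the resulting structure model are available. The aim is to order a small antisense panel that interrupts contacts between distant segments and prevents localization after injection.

Add targets from a fold computed without SHAPE before ordering. The panel can only test contacts on your list, and the existing model describes the main conformation of naked RNA. Contacts that form within a transport particle may be open in that sample and penalized during folding. Extra suboptimal structures or slightly altered parameters may still miss them.

Run restrained and unrestrained folds of the entire transcript with no distance cap, sampling structures from each. Sort the long-range helices into shared, restrained-only and unrestrained-only groups. Assign oligonucleotides to the most probable helices in every group, without averaging across runs. Retain unrestrained-only targets even if they are reactive or lie in local hairpins. Repeating the probing cannot rule them out.

An oligonucleotide can also displace a protein, so confirm hits by compensatory mutation. With localization scaled to wild type, the restored double mutant should clearly exceed both singles and their product. Support for this selection strategy is limited, and its false-positive rate is unknown.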